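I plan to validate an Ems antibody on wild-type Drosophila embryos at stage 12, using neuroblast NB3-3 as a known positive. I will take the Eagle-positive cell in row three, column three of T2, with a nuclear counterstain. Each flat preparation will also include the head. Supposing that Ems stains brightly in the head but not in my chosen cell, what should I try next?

Most people would suspect a dead antibody, but bright staining in the same preparation would argue against that.

Your positive control, though, is defined by a marker that other cells might share. Wherever the catalogue of marked cells is incomplete, an overlooked cell's properties get attributed to the intended one. Anti-Ly6G, used to remove mouse neutrophils, can also reduce eosinophils in allergic lungs, probably because many carry Ly6G there, and neutrophils then receive the credit.

For you, the overlooked cell is a known one, and it could make you discard a good antibody. At stage 12 the thorax has five Eagle-positive neuroblasts per hemisegment and the abdomen four. The fifth, provisionally NB3-4, occupies your chosen spot.

Before changing the dilution or fixation, repeat with Msh and Engrailed added. Exclude the two posterior, Engrailed-positive cells. Your original choice should prove Msh-positive, and the true NB3-3 is the Msh-negative cell immediately lateral to it. Judge the Ems antibody on that neighbour, and on NB3-3 in the same embryo's abdomen.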